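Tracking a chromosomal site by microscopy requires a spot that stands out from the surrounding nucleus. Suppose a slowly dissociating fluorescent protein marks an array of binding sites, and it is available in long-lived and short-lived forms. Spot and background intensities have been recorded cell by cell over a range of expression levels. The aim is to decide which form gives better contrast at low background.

Background reports free concentration C, whereas the spot reports bound molecules. Well below saturation, an array of N sites gains molecules at roughly NkonC. Each leaves by dissociation or degradation, so the steady number bound is NkonC/(koff + kdeg).

Dividing by C shows that contrast scales as 1/(koff + kdeg). Reducing synthesis preserves this ratio, but accelerating destruction divides it by about 1 + kdeg/koff. Thus, lower the background by expressing the long-lived form from a weak promoter. Since a destabilising tag may also obstruct binding, obtain the actual penalty from cells with matching backgrounds.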